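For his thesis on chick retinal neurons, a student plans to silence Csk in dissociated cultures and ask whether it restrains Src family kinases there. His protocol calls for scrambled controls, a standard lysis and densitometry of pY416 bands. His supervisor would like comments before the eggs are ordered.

Most people would start with the same lysate blot, but a flat result would be hard to interpret. In cortical cultures from mouse embryos, Csk knockdown leaves that band much as it was while enlarging the share of pY416 that accompanies surface proteins. That finding does not establish the same behavior in chick retina, so his first replicate pairs should test for it.

He should expose intact cultures to cold sulfo-NHS-biotin, stop the reaction with glycine, and lyse in Triton with protease and phosphatase inhibitors. The buffer must lack SDS to preserve the kinases' attachments. Part of each lysate becomes the input, and the rest goes onto streptavidin beads. With labeling, capture and loading matched, he should blot both together and report their pY416 signals and bead-to-input ratio. Csk must drop, and the bead signal must exceed a control without biotin.

Should neither signal increase, he can report no detectable change without ruling out local changes in uncaptured kinase. Similar increases justify his original protocol. An increase largely confined to the beads means he should keep both measurements.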